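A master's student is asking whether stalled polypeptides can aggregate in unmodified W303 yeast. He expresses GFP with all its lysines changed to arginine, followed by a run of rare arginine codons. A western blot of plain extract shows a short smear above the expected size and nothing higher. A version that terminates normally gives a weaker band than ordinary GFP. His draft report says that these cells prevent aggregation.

**Does the blot justify his claim?**
It does not. Losing lysines allows Rqc2 to add alanine-threonine tails, explaining the short smear, but this reporter under-reports aggregation.

**Which observation should worry him?**
The weak terminating control shows that GFP tolerates lysine loss badly, possibly through misfolding.

**What should he build instead?**
He should stall lysine-free Protein A ZZ at an mRNA end cut by a hammerhead ribozyme, changing both elements because their individual importance is unresolved. After confirming that ZZ stays abundant without lysines, he should look for a separate, much slower aggregate smear.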